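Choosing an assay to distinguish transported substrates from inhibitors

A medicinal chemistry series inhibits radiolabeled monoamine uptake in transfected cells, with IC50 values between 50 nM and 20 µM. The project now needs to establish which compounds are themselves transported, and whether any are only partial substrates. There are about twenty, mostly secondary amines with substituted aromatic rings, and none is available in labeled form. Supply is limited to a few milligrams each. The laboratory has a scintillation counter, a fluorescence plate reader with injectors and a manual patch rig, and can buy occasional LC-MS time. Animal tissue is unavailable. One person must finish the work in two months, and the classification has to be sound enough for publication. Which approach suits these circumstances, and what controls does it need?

The best fit is a radiotracer release assay in the transfected cells, run with and without monensin, followed by patch recording of selected compounds. Substrates evoke efflux of preloaded tracer, and monensin enhances it by raising internal sodium. Inhibitors can cause a small apparent release by blocking recapture of leaked tracer, but this is not enhanced. The assay needs well under a milligram of each compound.

Load cells in coated 96-well plates for 20 to 30 minutes with about 20 to 100 nM tritiated MPP+ for DAT or NET, or serotonin for SERT. Wash, then screen at roughly one and ten times each uptake IC50, with and without 10 µM monensin. Choose an interval within the linear phase, usually 5 to 10 minutes, and count both medium and cells to obtain fractional release. Follow the positives with full curves in at least three independent experiments.

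Every plate needs vehicle, a full releaser such as amphetamine or p-chloroamphetamine, and a known inhibitor. Release should fall to the inhibitor-only level with a selective blocker, and parental cells should show no response. These controls matter most for the weakest compounds, since high concentrations of lipophilic amines can cause nonspecific leak.

A partial releaser should reach a clear plateau below the full reference without monensin. Confirm this at a shorter interval, because long incubations let slow releasers catch up. Then patch the five or six partial or ambiguous compounds at −60 mV. A sustained, blocker-sensitive inward current supports transport, although its absence is inconclusive, particularly at NET, where currents are small. At SERT, record compounds and serotonin references in a bath buffered to pH 5.5 with MES. This limits entry of the neutral amine, which can inhibit from inside and make a full substrate look partial. The benefit may not hold everywhere, so check serotonin and one compound at both pH 5.5 and 7.4. DAT and NET would need their own checks of acid tolerance.

LC-MS measurement of blocker-sensitive accumulation is the most direct fallback for disputed compounds, though passive entry can swamp the signal. Fluorescent substrate uptake would largely repeat the existing IC50 data. Allow two weeks for setup and screening, three for curves and three for confirmation.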